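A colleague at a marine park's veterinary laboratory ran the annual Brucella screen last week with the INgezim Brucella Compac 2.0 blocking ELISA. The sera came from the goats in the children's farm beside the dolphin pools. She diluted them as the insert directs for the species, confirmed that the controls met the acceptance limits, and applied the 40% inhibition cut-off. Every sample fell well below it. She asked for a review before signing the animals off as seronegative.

Her procedure is sound, and the report can go out.

The insert's dilutions become a concern when this kit is borrowed for dolphins. At 1:5 or 1:10, serum from an unexposed dolphin can hinder the kit's antibody enough to cross the cut-off, probably through nonspecific or cross-reactive blocking. Dolphin testing therefore starts at a provisional 1:20, checked against animals of known status.

These samples came from goats, one of the livestock species for which the kit was designed. The manufacturer's dilution and cut-off apply as written, and there is no reason to assemble reference panels or repeat the plate. Diluting further would depart from the validated procedure and could hide a weak response.

The review needs only the ordinary checks. Match the tube labels to the plate map, and confirm that the spreadsheet calculates inhibition as 100 × (1 − sample optical density / negative control optical density). With the controls already accepted, she should record the kit lot and report that no Brucella antibodies were detected in the goats.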